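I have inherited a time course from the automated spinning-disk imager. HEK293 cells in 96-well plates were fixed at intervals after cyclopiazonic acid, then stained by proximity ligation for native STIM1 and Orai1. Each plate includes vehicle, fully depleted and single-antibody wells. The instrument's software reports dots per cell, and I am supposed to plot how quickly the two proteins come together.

What does that software actually detect? If it only finds maxima, a dot that swells still scores one. These proteins cluster, so I could draw a flat curve while association is climbing. Depletion raises dot number in some labs and mainly dot size in others, for untested reasons, and I need to find out what happens on our plates.

I will leave the intermediate times unopened and start with the vehicle and fully depleted wells. After confirming equal amplification times and unsaturated images with several pixels per dot width, I will move the files into Fiji. There I can outline cells from another channel, subtract background and fix one threshold per experiment from the single-antibody wells, keeping resting dots visible. Analyze Particles will run with a noise cutoff but no watershed, shape filter or tight upper limit.

For every cell I want count, integrated intensity, total area and mean dot area, which is total area divided by count wherever dots exist. Whichever separates the control wells most consistently across independent plates goes on my vertical axis. Then I will open the time course.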